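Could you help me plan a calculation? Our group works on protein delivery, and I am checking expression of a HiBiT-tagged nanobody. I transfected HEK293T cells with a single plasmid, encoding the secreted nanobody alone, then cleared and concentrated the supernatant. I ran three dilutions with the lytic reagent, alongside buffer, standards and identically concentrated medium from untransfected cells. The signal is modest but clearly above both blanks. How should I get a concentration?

A lytic HiBiT reading includes whatever light the sample would give without its tag, so the blank has to represent that material. This becomes a problem with MMLV particles bearing VSV-G, which can give signal that conditioned medium lacks. Those samples need matched untagged particles.

Your cells received only the nanobody plasmid. With no Gag-Pol or VSV-G, they were not making those particles, and the concentrated medium you already have is a suitable blank. Go ahead with the ordinary calculation.

1. Subtract buffer from all wells, then subtract the conditioned medium value from the sample at each matching dilution.
2. Keep dilutions that exceed the medium blank by three of its standard deviations and fall within the linear range of the standards.
3. Convert those readings using the standard curve, ideally prepared in matching medium, and multiply by the dilution factor.
4. Check that the estimates agree, average them, and divide by your concentration factor to obtain the level in the original supernatant.

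You have no need for extra particle preparations or a capsid ELISA.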